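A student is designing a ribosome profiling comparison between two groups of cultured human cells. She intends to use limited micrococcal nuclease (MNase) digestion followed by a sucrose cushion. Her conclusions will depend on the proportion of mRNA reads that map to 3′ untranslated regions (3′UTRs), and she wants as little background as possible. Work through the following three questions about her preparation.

Question 1. Should she raise the salt during lysis and digestion to remove background?

No. In U2OS cells, limited MNase digestion at 350 mM salt produces a greater 3′UTR proportion than at 100 mM, as much as 20 to 25 percent of mRNA reads. More extensive digestion lowers it. A difference in buffer could therefore pass for a difference in biology. She must regard salt as part of the nuclease reaction and match it between groups, along with detergent, dose and time.

Question 2. How can she find out whether this applies to her cells?

Outcomes are not consistent among labs, so she should test it directly. Before lysis, she splits her cells into portions A, B and C, each in duplicate. All buffers contain 1% NP-40, 1% deoxycholate, 5 mM MgCl2 and 5 mM CaCl2. A has 100 mM KCl, while B and C have 350 mM. With volumes below 1 ml, A and B receive 100 U MNase for 40 minutes at room temperature, and C receives 600 U for 2.5 hours. She recovers ribosomes the same way from all portions, sequences the fragments and calculates each 3′UTR proportion.

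If A falls below B by more than the spread between duplicates, she can control the proportion with salt. If C does, she can use digestion. Three similar values might mean that everything was digested too much or too little, so she repeats over a different dose range. If they agree again, her usual protocol stands.

Question 3. If B is highest, has she found ribosomes translating 3′UTRs?

She has shown only that preparation affects the signal. The fragments do accompany ribosomes through purification, but whether they are loosely protected by ribosomes or just incompletely cut RNA is unresolved. Counts cannot justify a claim of translation or occupancy. Recipe B also rules out reading frame analysis. Unless she means to investigate where those fragments come from, she should use A or C for both groups.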